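A result can survive the loss of one process if a second also delivers it.

Bacteria engineered to insert phosphoserine at a stop codon can yield plenty of protein with little phosphate. In strains lacking the factor that ends the chain there, ordinary amino acids fill the gap, so yield conceals the failure.

Likewise, certain membrane pumps close around ATP and reopen after splitting it. A mutant unable to split ATP may reopen just as soon, by reversing its closure, so time spent shut conceals the defect.

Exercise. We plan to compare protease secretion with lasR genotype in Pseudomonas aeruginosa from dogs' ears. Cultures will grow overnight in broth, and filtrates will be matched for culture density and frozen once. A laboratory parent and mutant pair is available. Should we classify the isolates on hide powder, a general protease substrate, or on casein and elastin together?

Solution. Like yield and reopening, hide digestion can arise in more than one way. Enzymes independent of LasR might substitute for the missing ones, an untested possibility, and deficient isolates would then be labelled intact.

Among human clinical strains, hide powder can miss lasR mutants despite working on a laboratory pair. Suspect that here, and choose casein and elastin. Measure clearing by 30 µL of filtrate on milk agar after 16 hours at 37°C, and Elastin-Congo Red digestion at 495 nm. Check that both separate parent from mutant in canine backgrounds, then call isolates reduced when both are low.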